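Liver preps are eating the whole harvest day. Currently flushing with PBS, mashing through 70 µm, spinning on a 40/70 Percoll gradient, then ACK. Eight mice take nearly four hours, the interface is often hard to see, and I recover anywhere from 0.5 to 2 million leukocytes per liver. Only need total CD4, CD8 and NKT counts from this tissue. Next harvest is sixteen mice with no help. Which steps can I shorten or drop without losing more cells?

Replace the 40/70 gradient with a single Percoll spin. Leukocytes pellet while hepatocytes and debris float, so there is nothing to layer and no interface to find. Collecting that interface is probably a major source of your variable yield.

Mash each liver in PBS with 2% FBS, spin at 400 g for 5 minutes, and resuspend thoroughly in 15 mL of room-temperature 35% isotonic Percoll. Make the stock with nine parts Percoll to one part 10x PBS, then dilute that. Spin at 700 g for 12 to 15 minutes at room temperature with the brake low. Aspirate the floating layer completely before the liquid, then move the pellet to a clean tube. Give it 2 minutes in 1 to 2 mL of ACK, wash once, and stain in a 96-well plate. Keep the ACK, because red cells pellet too.

You can shorten the flush to 5 to 10 mL through the portal vein, stopping when the liver blanches. Dropping it has little effect on NKT counts but adds blood CD4 and CD8 cells, so I would keep it. Remove the gallbladder as you go.

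If mashing is the bottleneck, weigh the whole liver, process the same weighed lobe from every mouse, and scale up. Mincing first and using a 100 µm strainer also helps, provided you filter again before acquisition. Add counting beads to a known fraction of each sample to replace hand counts, and gate on live CD45+ cells.

For sixteen mice, label tubes and prepare solutions the day before, hold livers on ice, and run two batches of eight with groups balanced across them. Mash the second while the first spins. Keep cells cold outside the Percoll step, since NKT cells die readily when warmed. I would budget four to five hours.

Try two spare livers first, splitting each between methods. Recovery will probably change, so avoid pooling absolute counts with earlier harvests.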